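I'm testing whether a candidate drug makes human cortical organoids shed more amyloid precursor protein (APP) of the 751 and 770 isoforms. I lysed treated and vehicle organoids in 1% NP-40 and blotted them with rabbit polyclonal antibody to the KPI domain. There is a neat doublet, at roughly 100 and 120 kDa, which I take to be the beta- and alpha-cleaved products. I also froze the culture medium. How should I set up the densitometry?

Hold off on naming those bands. Adult human cortex can give a similar doublet whose lower member reacts with neither sAPPα nor sAPPβ antibodies, and may be immature APP or its relative APLP2. Only one antiserum and a few extracts support this, so test your organoids directly.

Start with pooled lysate on a 7.5% gel. Co-stain with your rabbit antibody and mouse cleavage-specific anti-sAPPα in two colours, with anti-sAPPβ in neighbouring lanes. Your target is the KPI band coinciding with the upper sAPPα band. Lying close to the lower sAPPα band proves nothing, because that comes from APP695, which has no KPI.

Give the target a tight box of identical size in every lane, stopping at the dip between the bands, and take background away from both. If the lower band is unmatched, list it as unidentified.

Your lysates also contain uncleaved APP, which size will not reliably separate, so this normalised measurement is pooled APP-KPI. To test shedding, clear the saved medium and quantify the upper band with each cleavage-specific antibody.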